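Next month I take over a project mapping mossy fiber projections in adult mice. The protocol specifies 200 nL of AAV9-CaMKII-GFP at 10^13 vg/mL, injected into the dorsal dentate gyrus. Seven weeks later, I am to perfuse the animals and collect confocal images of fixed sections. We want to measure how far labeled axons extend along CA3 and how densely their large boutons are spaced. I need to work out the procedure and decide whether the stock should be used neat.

The serotype, promoter, dose and timing give me a moment's pause. When the same kind of injection delivers GCaMP6s or jGCaMP8s to the dentate gyrus, it causes generalized seizures and some deaths. With GCaMP6s and no optical implant, these cluster at weeks 6–8, and I would be collecting tissue in the middle of that period. Seizures can remodel mossy fibers, so that would matter for anatomy. For such a calcium experiment, I would use GCaMP6f or dilute the GCaMP6s vector fiftyfold.

But my vector carries only GFP. The seizures require a high dose of the particular calcium indicator, and the same dose of AAV9-CaMKII-GFP does not cause them. GCaMP6s might act by binding up calcium or through its calmodulin's effect on L-type channels, and plain GFP has no calcium-sensing domain with which to do either. I have no reason to add EEG electrodes or move the endpoint, and bright filling will help me follow thin axons.

The work can follow the normal routine.

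1. I will check that the tube matches the protocol, inject 200 nL slowly and wait before withdrawing the pipette to limit backflow.
2. I will provide the usual analgesia and postoperative checks.
3. At seven weeks, I will perfuse, postfix and cut serial sections of uniform thickness.
4. I will verify that each injection labeled the granule cell layer, and note any spread into CA3 that could confuse tracing.
5. I will acquire confocal stacks with consistent settings, avoiding saturation of the large boutons.
6. I will measure projection length from a fixed landmark, and divide bouton counts by traced axon length to obtain density.
7. I will average within each mouse and treat the animal as the unit of analysis.

I will use the stock neat and keep the seven-week endpoint.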